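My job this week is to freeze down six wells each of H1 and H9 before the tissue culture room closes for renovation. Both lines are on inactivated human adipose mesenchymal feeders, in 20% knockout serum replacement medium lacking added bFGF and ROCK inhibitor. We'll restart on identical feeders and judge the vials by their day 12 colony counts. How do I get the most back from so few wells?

My instinct is to protect the cells by scraping off collagenase clumps, but with these lines and conditions that costs colonies. Accutase single cells give more after thawing, for reasons still unsettled. So I'll dissociate fully, using the manufacturer's directions, and make six vials per line. Markers and karyotype need checking now and after the restart.

Whoever thaws them may be tempted to add bFGF, which would cut the colony yield. I'll write on the box: "Plate on adipose mesenchymal feeders, and add no bFGF for the 12 days of recovery."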